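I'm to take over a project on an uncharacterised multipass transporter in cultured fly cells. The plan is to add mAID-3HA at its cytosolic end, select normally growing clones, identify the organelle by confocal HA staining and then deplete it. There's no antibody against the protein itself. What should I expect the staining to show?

I'll only ever see an altered molecule, and an addition can disrupt some interactions while sparing enough for survival. Fission yeast with tagged spindle motors can grow perfectly well and still build faulty meiotic spindles.

My growth screen could be equally blind. In one parasite transporter, mAID-3HA leaves most of the protein in the wrong compartment despite healthy growth, even though that end tolerates small tags. If fly cells behave similarly, which I can't assume, I'd see excess early secretory staining and misname the organelle.

I'll add a knock-in with 3HA alone, reusing the guide, arms and parental cells, and assign location from it. Staining both untreated lines with endoplasmic reticulum and Golgi markers should reveal any shift. Even a shifted degron line can then do the depletion, if it behaves normally untreated, degrades well and is rescued by a degron-free copy.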